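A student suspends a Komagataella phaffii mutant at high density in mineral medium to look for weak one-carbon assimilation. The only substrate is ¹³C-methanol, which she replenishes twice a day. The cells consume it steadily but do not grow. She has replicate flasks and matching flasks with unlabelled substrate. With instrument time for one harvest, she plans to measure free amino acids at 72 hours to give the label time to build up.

**Question 1. When does a long incubation understate assimilation in non-growing yeast?**

The risk arises when formate is the only energy source. Its oxidation provides one NADH, while its assimilation uses ATP and reducing power. Consumption slows, probably because the cells starve, and unlabelled carbon from biomass dilutes the free pools. Labelling can then be lower on the third day than on the first, despite refeeding. Such cultures are best harvested at around 24 hours, although that timing rests on limited evidence.

**Question 2. Should this student bring her harvest forward?**

No. Her cells are steadily consuming methanol, which yields up to twice as much NADH as formate. Non-growing cells fed methanol can keep gaining label for three days. The energy shortage expected on formate does not describe her flasks, and stopping after one day would probably give her a smaller signal. She should harvest at 72 hours as planned.

**Question 3. How should she obtain and judge the result?**

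She should keep feeding both sets of flasks identically until harvest. She then quenches the cells in 60% methanol at about −27 °C, filters them promptly, and extracts them with hot 75% ethanol.

After mass spectrometry, she corrects the peak areas for natural isotopes in everything except the metabolite's own carbons. For each fragment, the M+0 fraction is the corrected M+0 area divided by the sum of all its isotopologue areas. Subtracting the labelled culture's fraction from the control's gives the extent of labelling.

She discards fragments whose controls differ from theory by more than 5%, and counts a decrease only if it exceeds both the measured control error and the variation among replicates. She inspects serine and methionine first, including fragments that have lost the carboxyl carbon. Label there supports direct one-carbon incorporation, while label confined to the carboxyl group may come from refixed ¹³CO₂.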